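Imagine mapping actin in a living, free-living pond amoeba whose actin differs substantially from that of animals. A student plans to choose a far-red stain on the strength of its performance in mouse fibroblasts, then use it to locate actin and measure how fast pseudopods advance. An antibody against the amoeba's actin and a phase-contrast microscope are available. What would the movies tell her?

Write the brightness at a point as I = B + kA, where B is background, A is the amount of actin, and k is signal per unit of actin. Because k depends on both probe and organism, a dark cell can mean small k or small A. The archaeon Ca. Lokiarchaeum ossiferum illustrates this: its actin is labelled in living cells by original FastAct, but hardly at all by SiR-actin or FastAct_X.

Which probe suits this amoeba is an open question, so she must separate the terms. She should split a culture among those three probes and solvent alone, with identical incubation and imaging. Solvent gives B, and antibody staining of fixed cells gives the pattern of A. She should pick the gentlest probe reproducing that pattern. If none does, she should confirm actin with the antibody and adjust dose and time.

Next, write measured speed as s times native speed. For L. ossiferum protrusions in FastAct movies, s is around one half. Anything comparable here would understate pseudopod speed, and stained movies alone cannot reveal s. She should therefore time unstained amoebae by phase contrast.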